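Do people stop doing something because you ask them to? Movement scientists measure unconscious learning by telling volunteers to stop deliberately correcting for a skewed cursor. Some correction probably continues, so sessions with more deliberate aiming seem to show more unconscious learning. An unwanted process that lingers unevenly can manufacture a trend in the one being studied.

Consider a question from stream ecology.

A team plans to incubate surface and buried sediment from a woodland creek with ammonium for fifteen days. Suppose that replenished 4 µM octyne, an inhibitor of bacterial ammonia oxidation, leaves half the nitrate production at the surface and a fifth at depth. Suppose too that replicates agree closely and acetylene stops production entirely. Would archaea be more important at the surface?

Once again, a quantity is defined as whatever remains after a stop order, so it absorbs any disobedience. Octyne gives the order, and bacteria may carry on as the aiming does. Both archaeal shares could be tiny, with the gradient reflecting only weaker inhibition above.

Sediment bacteria can indeed keep much of their activity at this dose, for reasons not established, and neither tight replicates nor acetylene excludes that. The team should count bacterial amoA, a gene for ammonia oxidation, before and after each treatment. Growth under octyne would call for modelling nitrate and gene counts together to estimate inhibition at each depth. Until then, they should report "octyne-resistant nitrification", stating that it may include bacteria.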